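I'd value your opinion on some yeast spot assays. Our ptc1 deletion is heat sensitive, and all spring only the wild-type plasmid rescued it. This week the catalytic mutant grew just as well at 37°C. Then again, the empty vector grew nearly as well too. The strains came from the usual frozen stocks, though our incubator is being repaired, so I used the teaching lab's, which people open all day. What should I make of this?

Most likely the plates weren't really at 37°C. The empty vector is the giveaway: if the deletion grows without Ptc1, the assay wasn't restrictive, so this run says nothing about rescue by the catalytic mutant. A frequently opened incubator could easily run a degree or two cool, enough to lose the phenotype. Your spring results still stand.

Repeat in an incubator that stays shut, checking it beforehand with a reliable thermometer in a flask of water on the same shelf. Spot tenfold dilutions from OD600 0.5, with all three plasmid strains and a wild-type strain carrying empty vector on the same selective plate. Prewarm the plates, leave them unstacked, and keep a duplicate at 30°C. Photograph at two and three days, since slow growers catch up.

If the teaching incubator is your only option, use a closed, prewarmed box at the back over a weekend, and adjust the setting by your thermometer. Only score the mutant on plates where the empty vector fails and the wild-type plasmid rescues.

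If the empty vector still grows at a verified 37°C, check whether the medium changed, then restreak from the freezer, confirm the deletion by PCR and test several colonies in case you picked a suppressor.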